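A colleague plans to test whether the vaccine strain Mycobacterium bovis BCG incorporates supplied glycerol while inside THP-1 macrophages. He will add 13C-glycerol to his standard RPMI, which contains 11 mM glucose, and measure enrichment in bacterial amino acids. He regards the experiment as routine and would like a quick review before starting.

Run parallel six-hour infections containing 20 mM 13C-glycerol, with and without the 11 mM glucose, plus an unlabelled control. In Listeria-infected J774A.1 cells, even 2.5 mM glucose leaves amino acids unlabelled although the bacteria can use glycerol. Whether this extends to BCG is unknown, so a lone blank could mislead.

Compare alanine and aspartate enrichment, host viability and bacterial counts. Two blanks leave interference possible and call for checking tracer, assay and cell health. Retain glucose if labelling is adequate with it. If only its omission works and viability holds, omit it briefly and report the cells as glucose-deprived.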